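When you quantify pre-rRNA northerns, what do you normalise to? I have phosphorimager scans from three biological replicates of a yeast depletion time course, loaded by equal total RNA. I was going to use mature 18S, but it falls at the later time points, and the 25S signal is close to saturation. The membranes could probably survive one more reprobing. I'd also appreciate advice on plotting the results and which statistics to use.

I'd use your last reprobing for scR1, the SRP RNA, which is stable and made independently of ribosome synthesis. At about 520 nucleotides, it should still be on most agarose blots. Neither mature rRNA is suitable here. If nothing already probed runs near it, skip stripping to spare the membranes, and take several exposures.

Total RNA is mostly rRNA, so as ribosomes decline, equal loading puts more cell equivalents in the late lanes. A rising scR1 signal may reflect that. Also calculate ratios of species detected by the same probe in one lane, such as 23S/20S or 35S/27SA2. These cancel loading errors and are your fallback if reprobing fails.

Subtract local background from unsaturated bands, divide by scR1 and express each value relative to that replicate's time zero. Plot log2 fold change against time, with one panel per species, showing all three replicates and a line through their means.

For statistics, use the log2 scR1-normalised values before scaling to time zero, so the baseline retains its variance. Run an ANOVA with time as a factor and replicate as a block, followed by Dunnett's comparisons with time zero. If you have a control strain, test the strain by time interaction. With three replicates, fold changes and confidence intervals will tell readers more than significance stars.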